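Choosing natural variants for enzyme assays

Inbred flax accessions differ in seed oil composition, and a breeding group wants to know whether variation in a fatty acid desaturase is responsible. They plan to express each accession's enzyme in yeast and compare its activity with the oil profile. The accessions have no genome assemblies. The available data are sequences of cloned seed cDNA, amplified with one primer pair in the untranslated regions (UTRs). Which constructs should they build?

Most people would transfer each accession's commonest clone into the yeast vector. That risks measuring an enzyme the seed barely makes. Duplicated first exons can give even an inbred plant two transcripts with shared downstream exons, and differences in their 5′ UTRs can let the primer determine which fills the clone library.

Establish the sequences before building anything. Amplify every accession with two non-overlapping 5′ UTR primers, one close to the start codon and one farther upstream, in separate reactions with a common 3′ UTR primer. Clone all sizes, sequence around twelve inserts per reaction, and compare the tallies, considering UTR and coding differences together.

One construct is reasonable where both primers yield the same sequence without recurring alternatives other than splice variants, although a divergent copy could remain undetected. Otherwise, sequence the locus and upstream region, assign the forms to copies or alleles, and assay each confirmed protein. Before relating activity to oil composition, determine which transcript predominates in developing seed by 5′ RACE from a shared exon. Test any proposed loss of function by complementation.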